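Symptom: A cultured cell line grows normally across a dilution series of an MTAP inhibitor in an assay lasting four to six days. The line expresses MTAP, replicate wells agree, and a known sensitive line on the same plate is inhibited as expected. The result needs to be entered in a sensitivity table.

Possible cause: Treatment ended before the response began. Some lines show nothing at six days yet are inhibited at nanomolar doses by day 12. An early rise in MTAP protein may explain the delay, although this is unproven. A fast control line cannot validate the duration for other cells.

Action: Enter "unresolved" and repeat for 12 days or more. Test a wide dose range, from roughly 1 nM, at 0, 10 and 20 µM methylthioadenosine (MTA). The supplement matters because cellular MTA diffuses away. Feed with fresh medium, inhibitor and MTA every two days. Every fourth day, count an aliquot and transfer the remainder to larger vessels.

Calculation: After allowing for cells removed, find the dose that halves the count relative to the same MTA concentration without inhibitor. Record the day and MTA level beside it. Repeat erratic readings, and prolong treatment if the IC50 keeps declining, since timing is poorly established outside a few prostate lines.

Decision: Exclude the line, or adopt it as a negative comparator, only if no response appears over the entire course.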